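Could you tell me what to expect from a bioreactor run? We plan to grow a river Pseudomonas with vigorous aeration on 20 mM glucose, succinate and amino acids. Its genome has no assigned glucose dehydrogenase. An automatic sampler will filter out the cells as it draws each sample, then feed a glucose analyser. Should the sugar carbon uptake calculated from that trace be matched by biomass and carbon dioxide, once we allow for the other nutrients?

Most people would worry about cells continuing to feed in the sample line, but your filter removes them at once.

I am more interested in your converting everything that vanishes into one quantity. Such totals run high when some of the material has merely changed form. Iron oxide nanoparticles treated with warm citric acid, for instance, can partly dissolve, and a total iron assay then counts the dissolved metal as particles.

Your equivalent of dissolved iron may be gluconate. Many pseudomonads release it by oxidizing glucose, and your calculation would book it as uptake while its carbon is still in the broth. If your isolate does this, expect calculated uptake to outrun biomass and carbon dioxide early on, sending you after a leak that doesn't exist.

I can't promise that it will, but the missing gene assignment is no protection. Burkholderia without one can turn most of its glucose into gluconate and consume it only later. Save filtrates from time zero to stationary phase, with extras as the trace nears zero. Quantify glucose, gluconate and any 2-ketogluconate by proton NMR with an internal standard. Then enter six times the decrease in their combined molar concentration as the sugar term in your carbon balance.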